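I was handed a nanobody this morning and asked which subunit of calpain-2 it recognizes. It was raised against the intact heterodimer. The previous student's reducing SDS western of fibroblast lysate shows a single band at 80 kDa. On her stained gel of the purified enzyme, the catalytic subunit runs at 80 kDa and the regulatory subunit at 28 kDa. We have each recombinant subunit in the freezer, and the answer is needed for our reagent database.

I should run each subunit in its own lane beside lysate and read the blot as usual. A lone band can conceal a requirement for two proteins when partners migrate together and reassociate on the membrane, as H2A and H2B apparently can. That would call for mixed lanes, followed by overlay and ELISA. My subunits run about 50 kDa apart, so the small one is absent from the reactive position. I will check transfer, include a detection-only control, and record the catalytic subunit as the target if it reproduces the lysate band.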